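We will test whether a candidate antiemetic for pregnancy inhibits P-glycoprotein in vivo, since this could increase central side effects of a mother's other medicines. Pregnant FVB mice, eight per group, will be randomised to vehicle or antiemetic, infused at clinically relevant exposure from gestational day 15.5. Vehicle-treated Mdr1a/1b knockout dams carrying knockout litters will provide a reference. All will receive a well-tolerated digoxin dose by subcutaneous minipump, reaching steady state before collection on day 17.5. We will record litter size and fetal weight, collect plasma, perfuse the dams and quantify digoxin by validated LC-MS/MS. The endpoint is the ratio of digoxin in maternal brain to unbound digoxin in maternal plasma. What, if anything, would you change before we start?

The concern is greater entry of other medicines into the mother's brain, so maternal brain is the appropriate tissue. Digoxin is strongly excluded from it by P-glycoprotein, and the knockout dams show what complete loss of that exclusion looks like during pregnancy.

The measured ratio reflects all digoxin in the brain homogenate relative to the free concentration supplying it. Trapped blood could inflate the low wild-type brain value, but perfusion addresses that. Metabolites and endogenous digoxin-like substances in pregnancy could confuse an immunoassay, whereas validated LC-MS/MS should distinguish them. Displacement from plasma proteins could imitate increased penetration if total plasma were the denominator, but the unbound concentration is being used.

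The antiemetic might also reduce renal or intestinal elimination of digoxin. That would raise brain and plasma concentrations together and should cancel at steady state. Placental inhibition, litter size and the knockout fetuses could change how much drug enters the litter, but they likewise act on maternal brain exposure through the plasma concentration already measured. Fetal genotype would need more thought for a placental endpoint, but it does not undermine this one.

A leakier barrier or altered uptake could still move the ratio independently of P-glycoprotein. Nothing given suggests either, however, and I would not add groups for them before seeing an effect. Digoxin toxicity in knockouts and incomplete equilibration would be more immediate worries, but the dose is specified as well tolerated and steady state is reached before collection. Continuous antiemetic infusion also avoids missing a brief period of inhibition between doses.

Eight dams per group should reveal a substantial loss of efflux, given the large separation expected between wild types and knockouts. A small effect could remain unresolved, so the confidence interval will determine how much reassurance a negative result offers.

I would start the study as designed, with no changes to the groups, dosing or endpoint. I am fairly confident that it will give an interpretable answer about meaningful P-glycoprotein inhibition at the maternal blood-brain barrier in mice at the exposure tested.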